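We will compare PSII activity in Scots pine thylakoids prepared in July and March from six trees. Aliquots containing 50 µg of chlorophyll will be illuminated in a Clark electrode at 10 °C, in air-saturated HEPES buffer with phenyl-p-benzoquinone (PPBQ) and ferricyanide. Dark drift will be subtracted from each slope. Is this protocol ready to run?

Reviewer's comment: The proposal treats the change in a pool as a measure of its production. Wherever a sample also consumes its product, the slope is the difference of two rates, and a change in either looks the same.

Pine thylakoids consume oxygen in the light, even with these acceptors, and do so more after cold acclimation. The dark correction misses this. July traces may turn downward within the minute, and March traces will show net consumption, exaggerating the seasonal loss of PSII.

Please revise the assay to start from zero oxygen. Bubble nitrogen through the closed chamber until the signal reaches zero. Add the thylakoids in darkness and continue for about 8–10 seconds, until it is zero again. Stop the gas, seal without bubbles and promptly illuminate for 60 seconds. Treat both seasons identically, and report an early linear slope as a net rate.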